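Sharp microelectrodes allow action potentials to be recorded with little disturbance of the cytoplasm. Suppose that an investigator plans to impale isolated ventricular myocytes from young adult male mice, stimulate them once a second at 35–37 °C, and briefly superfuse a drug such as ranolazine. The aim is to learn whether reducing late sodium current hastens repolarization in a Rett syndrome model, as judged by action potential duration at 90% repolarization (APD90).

Use 10 µM eleclazine for this purpose, and give it to wild-type as well as mutant cells. Eleclazine shortens APD90 in both, whereas 30 µM ranolazine prolongs it in both. The choice of electrode does not change this recommendation.

Ranolazine looks suitable because it inhibits late sodium current and because IKr, the potassium current it is best known to block, plays almost no part in adult mouse ventricular repolarization. That argument rules out only one unwanted action. It cannot predict the net response of a cell in which many currents operate together, and the absence of shortening with ranolazine is no reason to consider late current unimportant.

Hold each impalement through baseline and exposure, convert the change in APD90 to a percentage of baseline, and set it against equally timed vehicle recordings. Normal and mutant cells can lose a similar fraction of their duration, so a mutant response does not demonstrate excess current. Nor does a single drug identify the target responsible. Complete the series with a structurally unrelated selective blocker, and assign late current a role if it too shortens APD90.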